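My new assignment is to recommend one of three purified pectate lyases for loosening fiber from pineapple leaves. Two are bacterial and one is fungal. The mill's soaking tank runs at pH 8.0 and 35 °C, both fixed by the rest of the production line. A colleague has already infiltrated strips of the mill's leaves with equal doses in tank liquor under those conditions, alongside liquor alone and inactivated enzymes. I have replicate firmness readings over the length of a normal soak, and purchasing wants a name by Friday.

My first thought is that proteins from such different sources may prefer different pH values. That would matter if I were being asked how well each can perform at its best. Testing in a single liquid would then shortchange any candidate whose optimum lay elsewhere, and I would need activity profiles and individually chosen buffers.

But the tank stays at pH 8.0 whichever enzyme we buy. The test used that liquor, that temperature and the actual leaves, so it measures exactly what the mill will get. An enzyme that only excels at pH 5 deserves to lose this contest. The existing readings are the right ones to analyze.

For each time point, I will subtract the firmness of treated strips from that of the liquor-only strips, and check that the inactivated preparations behaved like liquor. Then I will order the enzymes by mean firmness lost at the end of the soak, showing the spread among replicates. Purchasing gets the leader, described as the best of these three at pH 8.0 and 35 °C.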